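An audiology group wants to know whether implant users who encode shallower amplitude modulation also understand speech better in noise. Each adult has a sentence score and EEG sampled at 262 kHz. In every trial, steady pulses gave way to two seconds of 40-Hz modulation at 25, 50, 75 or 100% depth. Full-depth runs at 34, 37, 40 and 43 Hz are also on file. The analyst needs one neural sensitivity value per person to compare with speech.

Each trial sums a brief change response, sustained envelope-locked activity and implant artifact. The first usually disappears below full depth despite continued encoding, so fitting its growth would feed inflated thresholds into the speech comparison. Use the sustained 40-Hz response. Interpolate across pulses at the opposite mastoid, referenced to Cz. A delay τ adds 360fτ degrees of lag, so τ is the lag-versus-frequency slope divided by 360. Expect 30–50 ms; near zero means artifact, making that person unmeasurable. Apply Hotelling's T² to each depth's 40-Hz Fourier coefficients, then compare speech with the shallowest significant depth, treated as an upper bound.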